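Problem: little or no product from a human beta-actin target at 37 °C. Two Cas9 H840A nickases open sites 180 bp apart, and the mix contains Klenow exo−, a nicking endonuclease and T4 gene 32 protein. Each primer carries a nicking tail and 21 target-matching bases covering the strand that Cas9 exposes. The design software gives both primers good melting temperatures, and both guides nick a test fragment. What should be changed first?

The likely cause is that the primers stop too soon at their 3′ ends. Cas9 appears to stay on the DNA and block Klenow arriving from the other site. Each first-round strand therefore lacks the far flap sequence, and the second primer can hold it only by its overhang, the part reaching inward beyond the protospacer. Here that is about five bases, in a mix where gene 32 protein weakens pairing. Linear copying can start, but exponential amplification fails.

Rebuild both primers as follows.

1. Confirm that the guides lie on opposite strands, 100–250 bp apart, with PAMs facing outward.
2. Keep the 5′ nicking tail. Follow it with 16 bases complementary to the flap, from protospacer position 16 to position 1, the farthest from the PAM. A melting temperature (Tm) of 40–56 °C is adequate here.
3. Continue along the same strand until the overhang alone has a nearest-neighbor Tm above 50 °C, usually 15–25 bases. This is the essential repair.
4. Draw each first-round strand ending at the opposite protospacer's inner edge, and confirm that the other primer's pairing still clears 50 °C.
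5. Preincubate DNA with guide-loaded Cas9 for 15 minutes, then amplify for 90 minutes with 50 nM of each primer. Use 2 µM gene 32 protein, raised to 8 µM for genomic DNA.
6. Include a reaction without Cas9, which should give no specific product. Detect the amplicon's middle with capture and reporter peptide nucleic acid probes, because primer dimers increase at low input. Two bands about 20 bp apart can be correct.

The blockage is inferred, and the threshold is empirical, so try several overhang lengths if you change enzymes or temperature. This explanation does not apply if you remove Cas9 before amplifying.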